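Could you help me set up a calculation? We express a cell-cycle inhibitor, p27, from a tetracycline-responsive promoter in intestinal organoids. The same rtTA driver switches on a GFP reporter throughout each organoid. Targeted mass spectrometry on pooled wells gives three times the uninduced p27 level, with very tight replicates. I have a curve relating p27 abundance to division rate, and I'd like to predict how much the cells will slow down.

Reading your curve at threefold could predict that every cell slows, when some actually stop and the rest keep dividing. Mass spectrometry averages over cells, and widespread GFP doesn't establish where p27 accumulates.

Stain matched induced and uninduced organoids for p27, counting all nuclei with DAPI. If everything shifts together, keep threefold. Otherwise, measure the fraction f above a threshold set from the controls. Assuming the others are unchanged, responders sit at 1 + (3 − 1)/f times baseline, or elevenfold if a fifth respond. Read your curve separately for each group, then weight the rates by their fractions.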